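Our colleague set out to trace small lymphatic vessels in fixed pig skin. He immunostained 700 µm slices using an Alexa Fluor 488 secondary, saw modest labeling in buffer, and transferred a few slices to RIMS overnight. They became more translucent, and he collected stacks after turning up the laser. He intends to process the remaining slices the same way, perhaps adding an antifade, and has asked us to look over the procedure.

The step to change is the transfer to RIMS. Its main ingredient, iohexol, reduces the fluorescence of Alexa Fluor 488 and other xanthenes in a concentration-dependent way. At roughly 80-88% w/v, it probably contributed to the need for extra laser power. An antifade targets bleaching and is unlikely to recover this signal.

He should cut the iohexol and let other solutes raise the refractive index. To prepare 10 mL of one such medium, OPTIClear, he needs 2.05 mL 2,2'-thiodiethanol, 2.0 g N-methylglucamine and just 3.2 g iohexol, dissolved in water and brought to pH 7-8 with hydrochloric acid before topping up. Washed slices should be gently agitated in at least triple their volume at 37 °C for about six hours, mounted in that liquid, and imaged without delay.

This medium also dims the dye somewhat, and experience with it comes largely from brain. Before committing the batch, he should compare both media on leftover skin at matched settings, judging surface brightness and the visibility of the deepest vessels.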